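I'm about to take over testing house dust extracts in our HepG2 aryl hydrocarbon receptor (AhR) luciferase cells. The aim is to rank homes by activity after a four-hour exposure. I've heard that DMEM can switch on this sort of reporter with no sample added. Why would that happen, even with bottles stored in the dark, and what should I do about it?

The effect is established in one HepG2 reporter line at least. Four hours in serum-free DMEM gives something like 200–300 times the signal in PBS, even with medium kept dark from delivery onward. AhR activation accounts for at least some of it.

Nobody has pinned down the source, though. An agonist might form in the bottle, or the cells might make one from tryptophan in the medium. I can't choose between those, and I don't need to in order to plan the work.

Could I just rely on 10% FBS? No, because it sometimes removes only a third of the background and sometimes almost everything. Dividing by that baseline could make identical dust look quite different between runs. What does work is exposing the cells in PBS without calcium or magnesium, or in undiluted adult human serum. Both give lower baselines than medium with FBS and leave the reporter inducible.

So I'll grow the cells normally and remove the medium at dosing. I'll add extracts, matched vehicle and a known agonist in PBS, in triplicate, read at four hours, and divide by the PBS vehicle mean. I shouldn't promise anyone bigger fold inductions, since that hasn't been shown for PBS.

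Next I'll repeat the set in serum with its own vehicle. The weak extracts must go in too, because PBS can greatly understate an agonist's activity relative to serum. Samples can even swap places between the fluids, so I'll also measure CYP1A1 mRNA, which is inducible in both.

Keeping our medium would require comparing it, freshly added, with PBS or serum for four hours on two days, using triplicate vehicle and agonist wells. It would need a similarly low baseline and a good response each time. I have no particular reason to keep it, so I'll order the serum and start in PBS.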